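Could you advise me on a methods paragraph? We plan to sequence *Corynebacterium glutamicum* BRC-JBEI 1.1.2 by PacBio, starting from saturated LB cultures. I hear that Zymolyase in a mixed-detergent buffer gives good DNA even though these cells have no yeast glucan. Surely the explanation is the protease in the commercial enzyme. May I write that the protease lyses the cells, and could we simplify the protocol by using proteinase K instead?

You heard correctly about the outcome. With your isolate, the full mixture releases DNA that assembles into one scaffold. But you shouldn't state that mechanism as fact. The commercial product does contain protease, which may help, yet warm detergents and DTT could be doing nearly everything. A proteinase K swap would rest on that unproven explanation.

Write this instead: "Cells were lysed in a mixed-detergent buffer containing DTT and Zymolyase 100T."

For the preparation, suspend a 25 ml culture's pellet in 2 ml of 2% (w/v) SDS, 2% (v/v) each of Triton X-100 and Tween-80, 5 mM DTT, 2 mM EDTA, 250 mM NaCl and 1 mg/ml RNase A, plus 30 units of the enzyme. Half an hour at 50°C and three hours at 37°C are followed by phenol-chloroform extraction and isopropanol precipitation.

If you later want to simplify, divide one culture among active, boiled and omitted enzyme, and compare fluorometric yields and gel sizes. That tests whether the enzyme helps, though not which of its activities matters. For this genome, keep the Zymolyase and leave the causal claim out.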